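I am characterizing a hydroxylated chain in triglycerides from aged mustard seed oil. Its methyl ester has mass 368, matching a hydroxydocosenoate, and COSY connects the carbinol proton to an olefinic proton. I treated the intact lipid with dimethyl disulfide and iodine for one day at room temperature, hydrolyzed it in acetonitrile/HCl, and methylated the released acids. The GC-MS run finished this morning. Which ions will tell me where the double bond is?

Start with mass 398, the mono(methylthio) alkene. Your COSY identifies an allylic alcohol. It should mainly have formed the normal bis(methylthio) adduct, but acetonitrile/HCl destroys that adduct, so searching for its methyl ester at 462 will mislead you. Expect somewhat over half thioethers, with about a tenth each of tris compounds (492) and dienes (350). These shares are only loosely established, so compare them with your peak areas.

Step through the 398 peak scan by scan, since it probably holds two positional isomers. Find two sulfur-containing fragments that total 484, and subtract 86 from each to obtain the groups flanking the allylic unit. For example, 199 and 285 could represent an octyl tail of 113 and an ester side of 199, placing the unit at C12–C14. One starting alcohol produces both isomers.

To orient the unit, hydrogenate fresh lipid over Adams' catalyst before any hydrolysis. Then release the acids, acetylate, methylate and read the alpha-cleavage ions. The oxygen marks one end, and your double bond joined the remaining two carbons.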